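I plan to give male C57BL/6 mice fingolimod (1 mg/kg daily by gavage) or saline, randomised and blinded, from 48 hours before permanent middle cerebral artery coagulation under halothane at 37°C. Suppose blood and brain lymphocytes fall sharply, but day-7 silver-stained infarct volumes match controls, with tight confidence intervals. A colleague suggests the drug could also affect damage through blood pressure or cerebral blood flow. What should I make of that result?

Let's start with where the expectation of protection comes from. Much of the case for lymphocyte-directed treatment rests on transient occlusion, where returning blood brings cells into threatened but salvageable tissue. Our permanent coagulation offers little reperfusion and a largely cortical infarct that matures early. Lymphocytes still enter, but removing them needn't save tissue, so a null is biologically reasonable.

Does the stain transfer? Silver staining relies on contrast between intact and infarcted rodent brain, which we have. By day 7, shrinkage affects absolute volumes, but it would need to differ between groups by just enough to conceal protection. That is unlikely.

Now we take your colleague's point. Fingolimod acts on cardiac and vascular S1P receptors, and collateral flow depends on pressure. To explain our result, though, haemodynamic harm would have to almost exactly offset a worthwhile benefit. The bradycardia is mainly a first-dose effect, and we start 48 hours ahead, with identical anaesthesia in both groups. Pressure and flow measurements could test for cancellation, but nothing here suggests it.

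So we accept the result. Despite sharply reducing blood and brain lymphocytes, this regimen does not reduce day-7 infarct volume in this model by more than our confidence intervals allow. That leaves reperfusion models and functional recovery open.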